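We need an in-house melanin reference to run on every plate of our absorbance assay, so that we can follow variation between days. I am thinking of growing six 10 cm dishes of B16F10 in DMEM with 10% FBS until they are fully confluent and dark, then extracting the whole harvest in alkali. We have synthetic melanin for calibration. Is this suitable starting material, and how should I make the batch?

Yes, dense, dark dishes are just what you want. The familiar advice to harvest B16F10 before 80% confluence and use a pale pellet belongs to tumor implantation. There, with one stock at least, black cells produce smaller day 12 skin tumors in C57BL/6 mice, and a fresh thaw is the first thing to try when a culture darkens. Your entire harvest goes into alkali and no tumor has to grow. Pigment is your product, so pale cells would simply give you less of it.

1. Grow the dishes to confluence and collect them once they are dark, while the cells are still attached.
2. Rinse with PBS, detach the cells and pool all six dishes, so that you have one uniform lot.
3. Spin at about 300 × g for five minutes. Wash twice with PBS to remove serum and phenol red, which could interfere with the reading.
4. Resuspend the pellet in 1 M NaOH containing 10% DMSO, starting with about 1 mL per dish. Wear gloves and eye protection.
5. Heat in capped, alkali-resistant tubes at 80 °C for one to two hours, mixing occasionally. Add more solvent if pigment remains undissolved.
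6. Cool, spin at about 12,000 × g for ten minutes, and pool the cleared liquid.
7. Treat synthetic melanin in the same way and make a dilution series. Read it at 405 nm against a solvent blank, together with several dilutions of your extract.
8. Use the dilutions within the linear range to assign a concentration, expressed as synthetic melanin equivalents.
9. Dilute the lot to the middle of your working range, and freeze single-use aliquots protected from light.
10. Run an aliquot on each plate and chart its value. Compare it periodically with fresh synthetic standard to detect changes during storage.

Let the six dishes darken and harvest them all for the reference lot.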